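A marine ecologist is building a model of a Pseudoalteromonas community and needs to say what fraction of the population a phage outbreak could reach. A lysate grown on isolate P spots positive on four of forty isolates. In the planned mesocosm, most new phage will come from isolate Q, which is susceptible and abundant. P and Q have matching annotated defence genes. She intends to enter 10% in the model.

Start with what makes a spot. Particles adsorb and inject DNA, which then meets the cell's defences. Its survival can depend on methylation acquired in the previous cell. Each score is therefore a function S(phage, producer, target).

Averaging over targets gives coverage, F(phage, producer). The producer has not cancelled out. She measured F(phage, P), but needs F(phage, Q).

Can the two be equated? Identical phage sequences fix only the first argument. CsCl purification removes soluble inhibitors but leaves DNA modifications intact. Matching restriction-modification annotations establish gene presence without establishing activity. None forces equality, and since one modification may protect against many strains, coverage can move severalfold, even from about 10% to 70%.

It follows that she should grow the phage on both isolates, spot at equal titre in triplicate, and calculate F separately. Meanwhile, the model should span that whole interval, including no change, which is likely if resistant isolates lack the receptor.

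Such large shifts concern spot inhibition, and methylation remains a suspected cause. Before modelling any positive as transmission, she should confirm that dilutions give plaques.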